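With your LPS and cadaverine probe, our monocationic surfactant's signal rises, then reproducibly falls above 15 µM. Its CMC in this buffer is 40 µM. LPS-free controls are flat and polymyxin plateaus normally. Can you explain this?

Most likely the surfactant displaces the probe at first, then forms mixed micelles or larger aggregates with LPS that quench it again or take some of it out of solution. The 40 µM CMC applies to surfactant alone. Anionic LPS concentrates cationic surfactants, so they can assemble on it well below that value. Your flat LPS-free controls argue against direct quenching, and the polymyxin plateau suggests the assay itself is sound, but neither can reveal an effect that needs surfactant and LPS together.

Assuming you're using BODIPY TR cadaverine, which brightens on displacement, there are two main possibilities:

- Soluble mixed micelles may be collecting the released probe and crowding it until it quenches itself. This is my first guess, though the mechanism isn't proven. These samples should stay clear and fairly stable. Lowering the probe concentration may reduce the dip, but you'll probably need to work below it.
- The complexes may be clumping as their charge is neutralized, carrying probe with them as they settle or stick to the well. Look for turbidity and a signal that drifts with time. Nonbinding plates and an earlier, fixed read time should help.

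The quickest test is to prepare tubes at 0, 10, 15, 30 and 60 µM, check scattering at 700 nm, where the dye doesn't absorb, and spin at about 15,000 g for 10 minutes. Dilute each supernatant into excess methanol to release bound probe, and compare its fluorescence with an unspun sample treated identically. Probe loss that grows above 15 µM points to precipitation, while full recovery favors quenching in soluble aggregates.

Also repeat the titration at half and double the LPS concentration. If the peak moves with LPS, the surfactant-to-LPS ratio is driving it, which fits either mechanism. If it stays near 15 µM, that is probably the threshold for cooperative assembly on LPS.

For reporting, show the whole curve, but leave the falling points out of fits, since they understate binding. Sample the rise at about 1.5, 3, 6 and 12 µM, and compare compounds using only the rising portion, such as the molar concentration giving 25% of the polymyxin response. The peak isn't true saturation, so an EC50 fitted to it would mislead. If you need an affinity, try calorimetry.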